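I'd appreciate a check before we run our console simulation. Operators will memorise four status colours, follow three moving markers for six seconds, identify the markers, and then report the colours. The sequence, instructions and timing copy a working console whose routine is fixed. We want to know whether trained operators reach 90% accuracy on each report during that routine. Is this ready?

Your trial holds one task open while another runs, and that can distribute errors unevenly if people favour either one. In laboratory versions, colour memory generally suffers while tracking often seems untouched, probably because tracking is prioritised. Someone asking whether the two share a resource could be fooled.

Your operators may well do the same, but it can't distort your answer. You want their accuracy in this very routine, and any priority that it encourages belongs in the measurement. Aligning the tasks would give you figures for a console that nobody uses.

Run it as written. Keep the working speeds, instructions and response order, score markers and colours separately, and compare each accuracy, with its confidence interval, against your 90% requirement.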